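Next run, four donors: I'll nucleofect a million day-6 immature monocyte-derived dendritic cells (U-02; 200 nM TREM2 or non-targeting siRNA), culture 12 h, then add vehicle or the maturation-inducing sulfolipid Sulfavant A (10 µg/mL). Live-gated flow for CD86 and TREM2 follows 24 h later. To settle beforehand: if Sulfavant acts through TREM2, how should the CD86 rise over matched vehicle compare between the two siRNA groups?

The quantity to compare is each donor's CD86 rise, Sulfavant minus vehicle, under each siRNA. If TREM2 carries the signal, fewer receptors should give a smaller rise, provided that the cells can still respond and the receptor has fallen by the time of stimulation.

Nucleofection and siRNA can themselves push dendritic cells towards maturation. However, both groups receive the same pulse and RNA dose, and each has its own vehicle baseline, so a shared shift largely subtracts out. To erase the comparison, it would have to drive CD86 near its ceiling or strip TREM2 from the control cells, as full maturation tends to do. A moderate rise with responsiveness retained is more likely. The vehicle samples will show whether control cells remain TREM2-positive and whether either sequence raises baseline CD86 disproportionately.

Timing also deserves thought, since Sulfavant arrives at 12 h and knockdown is measured at 36 h. A long-lived receptor could still signal at 12 h yet look depleted at the end. Surface TREM2, though, is continually shed and replaced on a scale of hours or less, and nucleofection delivers siRNA directly, so appreciable loss by 12 h is reasonable. Residual receptor is more likely to soften the contrast than to abolish it. Knockdown is best judged in the vehicle samples, because Sulfavant may itself lower surface TREM2 through internalisation or maturation.

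If Sulfavant acts through TREM2, the CD86 rise over matched vehicle should therefore be smaller with TREM2 siRNA than with non-targeting siRNA. Partial blunting is the likeliest outcome, since knockdown will be incomplete, and a remaining response would not by itself imply a second receptor.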